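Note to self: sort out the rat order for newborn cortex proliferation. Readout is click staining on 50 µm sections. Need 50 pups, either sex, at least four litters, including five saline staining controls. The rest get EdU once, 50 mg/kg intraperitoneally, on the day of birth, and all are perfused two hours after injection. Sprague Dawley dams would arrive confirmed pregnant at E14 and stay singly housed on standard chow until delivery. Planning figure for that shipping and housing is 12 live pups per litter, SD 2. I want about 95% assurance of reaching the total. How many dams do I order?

The five saline controls are included in the 50, so the target is 50 live pups. Four dams would give an expected 48, with a standard deviation of 4 if litters are independent. That meets the litter minimum but reaches the total only about 35% of the time.

Five dams give an expected 60, with a standard deviation of 2 times the square root of 5, or about 4.5. Allowing for whole pups, the shortfall boundary is 49.5, which lies 2.35 standard deviations below the mean. The chance of reaching 50 is therefore about 99% under a normal approximation.

That calculation could mislead if pups born alive did not become usable samples. Either sex is acceptable, so none is lost to selection. Perfusion comes two hours after a single injection on the day of birth, leaving little time for maternal rejection or EdU toxicity, and losses before weaning are irrelevant. The dose is conventional for pulse labelling. Litters may arrive on different days, but each can be processed on its own birthday because nothing requires a single session. Shipping stress and single housing are already reflected in the planning figure, so discounting for them again would count them twice.

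The likeliest remaining route to a shortfall is a dam producing no live litter. This would justify a spare if the animals were merely plug-positive, but they arrive confirmed pregnant at E14, and complete loss after that stage is uncommon in healthy Sprague Dawley rats. It remains a small risk: an assumed 1% failure rate per dam would lower overall assurance to about 96%, and 2% would lower it to about 93%. Both are close to the approximate target, and nothing stated suggests a higher rate. Even one such loss would leave the required four litters. A sixth dam would most likely add another dozen unused pups to an expected surplus of ten.

Order five dams.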